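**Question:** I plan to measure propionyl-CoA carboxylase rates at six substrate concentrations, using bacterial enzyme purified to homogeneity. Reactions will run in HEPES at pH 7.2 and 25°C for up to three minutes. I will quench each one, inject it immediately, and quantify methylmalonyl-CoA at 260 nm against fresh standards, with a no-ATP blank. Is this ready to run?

**Best answer:** You are measuring a product that sits in its reaction mixture, and such products read low if something there breaks them down. That is a real problem in hot crude extracts, where methylmalonyl-CoA can hydrolyze faster than it accumulates, without being metabolized further. There, one looks first for [¹³C]methylmalonate made from [¹³C]bicarbonate.

Loss on that scale needs either other enzymes or conditions harsh enough to cleave the thioester chemically. Your purified system supplies neither, and spontaneous hydrolysis is negligible over three minutes near neutral pH at room temperature.

Go ahead with direct chromatography, and take your rates from the linear part of each time course.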